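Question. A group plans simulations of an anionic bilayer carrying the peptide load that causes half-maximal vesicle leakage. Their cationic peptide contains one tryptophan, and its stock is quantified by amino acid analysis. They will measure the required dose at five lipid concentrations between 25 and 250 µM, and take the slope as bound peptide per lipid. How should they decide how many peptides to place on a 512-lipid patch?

Model answer. An inaccurate stock would distort any loading, but amino acid analysis takes care of that.

The weakness lies in transferring a parameter fitted to function into a model that treats it as a head count. Functional readouts come at the end of a chain of events, so their parameters need not measure the first link alone.

Here the slope and its associated partition coefficient are apparent, even with a flawless fit, probably because efflux also involves insertion and membrane defects. On the slim evidence available, the coefficient can be as much as eightfold above the spectroscopic one. Multiplying the slope by 512 could therefore overcrowd the patch and suggest assemblies that the real load would never support.

The loading should come from measured free peptide. The group should reproduce the leakage incubations without dye, collect emission spectra with 280 nm excitation, and subtract vesicle blanks. Two log-normal bands are then fitted, with the free band's position and width locked to a buffer standard. Its amplitude relative to the standard gives the free concentration, F. Because partitioning can vary non-monotonically with total peptide, P, and lipid, L, each half-leakage condition needs its own measurement. The patch should carry 512(P − F)/L peptides for the condition being simulated.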